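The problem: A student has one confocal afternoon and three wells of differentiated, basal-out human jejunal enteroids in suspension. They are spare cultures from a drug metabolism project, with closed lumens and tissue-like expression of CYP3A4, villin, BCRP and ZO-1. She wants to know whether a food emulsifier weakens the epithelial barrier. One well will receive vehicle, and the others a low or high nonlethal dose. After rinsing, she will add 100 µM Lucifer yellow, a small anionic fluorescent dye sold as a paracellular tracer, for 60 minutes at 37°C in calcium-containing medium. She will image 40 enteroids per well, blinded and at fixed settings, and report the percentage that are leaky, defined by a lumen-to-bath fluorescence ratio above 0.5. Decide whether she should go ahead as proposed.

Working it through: A bright lumen is supposed to mean that dye slipped between cells. I need to ask whether it could get there with the junctions perfectly sealed. Calcium is present, so the medium shouldn't open them, and the doses are nonlethal. Handling damage should affect all wells similarly, while confocal sectioning should keep most bath fluorescence out of the measurement.

That leaves a route through the cells. These enteroids are basal-out, so the dye meets the basolateral membrane, and apical exporters face a tiny closed compartment. They are differentiated enough for drug metabolism work and express BCRP. I know that jejunal cells normally also carry MRP2, and that both pumps export organic anions. Lucifer yellow is a small organic anion, and anion transporters move it in some other tissues. An hour at 37°C could therefore allow uptake and secretion into the lumen, although findings on this in enteroids differ between labs. I can't be sure that happens here, since it needs a basolateral entry route, but being sold as a paracellular tracer doesn't exclude it.

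Would her design expose the problem? The vehicle well might show many bright lumens, but she couldn't tell damaged cultures from healthy, secreting ones, and there would be little room to detect an increase. Ratios above one would suggest pumping, whereas those between 0.5 and one would fit either route. Some emulsifiers also inhibit efflux pumps, so treatment might dim the lumens while weakening the barrier. Blinding and forty enteroids per well would only measure that ambiguity carefully.

Inhibitor controls would consume wells she doesn't have, and chilling alters the barrier too. Changing the tracer costs no wells. A 4 kDa FITC-dextran is too large for those pumps, and vesicular transport should contribute little in an hour. It may miss the subtlest junctional changes, but suits the substantial leakage that her threshold describes.

I think the risk is serious enough that she shouldn't proceed with Lucifer yellow. She should use the same afternoon and layout with 4 kDa FITC-dextran, treating the outcome as a pilot because each condition has only one well.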